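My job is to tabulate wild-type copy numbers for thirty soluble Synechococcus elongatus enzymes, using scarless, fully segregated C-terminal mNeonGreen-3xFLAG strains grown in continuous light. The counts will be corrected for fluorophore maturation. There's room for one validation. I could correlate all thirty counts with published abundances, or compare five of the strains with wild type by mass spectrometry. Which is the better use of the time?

Every entry will be obtained through the same modification. If that modification changes the thing being counted, the entries can all move together, and a test of whether high goes with high can't see it. Multiplying a whole column by a constant leaves its correlation exactly as it was.

The common ingredient here is the tag. I couldn't have deduced which way it pushes, but in this cyanobacterium it tends to remove about half of the protein, even for central enzymes with native regulation. Degradation is one proposed reason. Fluorescence still broadly follows published abundances, so I could draw a convincing plot and publish thirty numbers that are about twofold low. The maturation correction won't help, as it only accounts for molecules that are present but dark.

I'll do the direct comparison, choosing five unrelated proteins. Each strain gets about four cultures grown alongside wild type. I'll quantify shared native peptides in whole-cell lysates, normalize to the bulk proteome, and calculate tagged over wild type.

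If the five ratios agree, I'll divide all the counts by a common value. If they don't, the entries that matter most will need their own ratios. Until then, the draft table gets doubled counts, 20,000 wherever I see 10,000, with a note that the factor is thinly supported and some proteins may lose nothing.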